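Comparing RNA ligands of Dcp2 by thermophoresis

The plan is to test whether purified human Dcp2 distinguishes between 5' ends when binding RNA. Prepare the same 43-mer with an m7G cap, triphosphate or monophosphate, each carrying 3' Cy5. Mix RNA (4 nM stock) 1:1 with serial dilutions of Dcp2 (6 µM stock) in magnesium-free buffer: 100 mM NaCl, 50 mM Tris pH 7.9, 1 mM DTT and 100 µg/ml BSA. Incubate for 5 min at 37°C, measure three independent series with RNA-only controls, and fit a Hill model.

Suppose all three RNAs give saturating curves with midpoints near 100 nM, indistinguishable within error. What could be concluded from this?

Thermophoresis follows the movement of fluorescent RNA in a small temperature gradient, which changes when protein binds. After mixing, the RNA is at 2 nM and Dcp2 reaches 3 µM. The RNA is therefore about fiftyfold below the midpoint, so depletion of free protein is negligible, and the titration extends about thirtyfold above it. The midpoints are reasonable apparent affinities and can be compared directly.

Dcp2 grips the RNA body through a positively charged surface, while its contacts with the cap are much weaker. Its Nudix active site needs divalent metal to hydrolyse the cap, so omitting magnesium keeps the capped ligand intact during measurement.

Could that omission make the affinities misleading? Magnesium screens RNA charge and affects folding, so adding it might shift the absolute values. However, all three ligands have the same 43-nucleotide body and label, so these effects should be largely shared, and 100 mM NaCl already provides substantial screening. To change the comparison, metal-dependent contacts at the 5' end would have to supply a substantial part of the overall binding energy. Their main role is to position and cleave the cap on RNA already held by its body, so a large hidden binding preference is unlikely. Adding magnesium would also convert capped RNA into the monophosphate form, blurring the comparison.

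The conclusion is that, under these conditions, human Dcp2 binds capped, triphosphate and monophosphate RNA with the same apparent affinity, about 100 nM, with any preference smaller than the experimental error. Binding is dominated by the RNA body and does not require a cap. This is consistent with Dcp2 achieving its cap specificity after initial binding, during active-site closure and catalysis.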